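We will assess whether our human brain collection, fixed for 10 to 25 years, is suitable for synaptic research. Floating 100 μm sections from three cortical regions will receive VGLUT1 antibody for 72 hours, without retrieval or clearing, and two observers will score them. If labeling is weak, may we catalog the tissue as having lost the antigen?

This test requires a probe to permeate dense material, where failure to arrive can look just like absence. In magnetic resonance, fungal walls soaked in a signal-enhancing radical may respond only after grinding, probably for want of access. Your antibody must similarly get through heavily cross-linked cortex, and probably diffuses slowly or is used up along the way. You could write off valuable brains whose antigen survives.

Weak or surface-only staining in such tissue can often be rescued by replenishment. Please reduce autofluorescence first with 18–24 hours of ultraviolet light. Then give three 72-hour rounds of newly diluted primary, at 1:200 and 4 °C, and two 2-hour rounds of secondary. If that fails, try another VGLUT1 antibody before marking any brain unsuitable.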